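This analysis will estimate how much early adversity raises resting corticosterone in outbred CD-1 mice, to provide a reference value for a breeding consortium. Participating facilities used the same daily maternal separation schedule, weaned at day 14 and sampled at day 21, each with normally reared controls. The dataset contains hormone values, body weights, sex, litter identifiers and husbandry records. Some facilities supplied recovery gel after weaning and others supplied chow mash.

Estimate the difference from controls separately for each weaning diet, using litter means. A pooled or rescaled value could mislead, because chow may yield no rise, whereas low-protein, vitamin-free gel alone can lower weight and raise corticosterone. We will classify gels from their composition sheets and report effects under deficient gels as combined separation and nutritional stress. This pattern is unconfirmed in CD-1 mice, so we will plot corticosterone against weight within each diet and sex. Elevation confined to underweight pups would suggest a nutritional contribution without proving it.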